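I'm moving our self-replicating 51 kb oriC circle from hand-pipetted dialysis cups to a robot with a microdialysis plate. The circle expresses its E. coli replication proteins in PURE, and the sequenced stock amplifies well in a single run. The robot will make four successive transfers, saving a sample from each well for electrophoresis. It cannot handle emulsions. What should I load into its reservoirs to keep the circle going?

Load both the reaction mix and the feeding buffer with 8% (w/v) dextran 200,000 for every transfer. Standard mix lets faster, shortened circles emerge, probably from broken DNA being religated. Curbing that source can be enough even when a whole well shares proteins, so lacking emulsions need not stop you.

Program each dilution to equal full-length supercoiled output divided by input. Your plate format needs its own check, so reserve dextran-free wells for at least three rounds and compare yields and smaller bands. Test again before extending the run, since long-term protection is unestablished.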